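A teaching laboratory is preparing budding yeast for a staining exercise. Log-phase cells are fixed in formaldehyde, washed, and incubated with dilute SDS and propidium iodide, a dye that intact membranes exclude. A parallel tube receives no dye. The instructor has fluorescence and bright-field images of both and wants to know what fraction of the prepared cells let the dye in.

Dye accumulated is roughly the entry rate multiplied by the time a membrane stays open. In living yeast, calcium-dependent repair appears to keep that time so short that most wounded cells remain dark unless EGTA is added. These cells, however, were fixed first. They cannot repair, so openings persist throughout staining, and brightness reports permeability directly. Chelation is therefore unnecessary. Set a threshold from the dye-free tube, count total cells in bright field, and calculate the permeable percentage as 100 × (cells above threshold) / (total cells).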